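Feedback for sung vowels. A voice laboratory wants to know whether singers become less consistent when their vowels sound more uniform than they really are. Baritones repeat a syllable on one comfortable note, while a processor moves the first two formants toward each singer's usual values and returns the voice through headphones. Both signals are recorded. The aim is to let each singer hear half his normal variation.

Most people would set the deviation gain to 0.5. This will probably remove too little, because tracking and filtering errors can rival natural variation. In speech, even zero gain can leave about half, though evidence is limited and singing needs its own check. Pilot zero first, and retrack both recordings with independent offline software. For each singer, divide mean heard distance from the baseline median by mean produced distance, in F1–F2 cents. Raise the gain only if this ratio is clearly below 0.5, and report the ratio achieved.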